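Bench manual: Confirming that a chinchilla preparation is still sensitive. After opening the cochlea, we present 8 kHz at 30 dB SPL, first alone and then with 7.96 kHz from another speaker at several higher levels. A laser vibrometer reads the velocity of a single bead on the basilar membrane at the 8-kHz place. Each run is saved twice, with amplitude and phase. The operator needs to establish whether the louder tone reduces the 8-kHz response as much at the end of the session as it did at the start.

Closely spaced tones are a poor choice when signal size matters and the signal is the cochlear microphonic at the round window. That electrode pools currents along the cochlea. Around the peak, where a close tone acts, phase turns so rapidly that those currents mostly cancel. The vibrometer follows one bead, however, and does no pooling across places. The standard procedure therefore applies.

1. Leave the louder tone at 7.96 kHz. It acts on the region that amplifies the bead's motion, which is the region being checked.
2. Analyze a window containing whole cycles of both tones, such as 100 ms. This keeps the louder tone out of the 8-kHz bin.
3. Calculate the reduction as 20 log10(velocity amplitude alone / velocity amplitude with both tones), always at 8 kHz. This expresses local suppression in decibels.
4. Compare duplicate runs, because their disagreement shows how large a change could be noise.
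5. Compare early and late results at matched levels. Weaker suppression together with a smaller single-tone response suggests that amplification has deteriorated.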